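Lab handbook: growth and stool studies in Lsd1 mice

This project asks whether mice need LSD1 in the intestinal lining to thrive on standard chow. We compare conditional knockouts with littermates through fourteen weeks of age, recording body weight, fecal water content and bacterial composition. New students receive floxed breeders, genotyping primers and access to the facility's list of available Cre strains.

1. Look up the driver's allele or stock number, and use JAX 021504 even if it must be ordered. This choice matters most. The constitutive Robine strain, Tg(Vil1-cre)20Syr, leaves up to about two-fifths of the lining intact, which apparently keeps mice healthy. Complete loss brings poor growth and diarrhea.

2. Breed the driver to fl/fl, then breed Cre-positive fl/+ pups to fl/fl once mature. This yields one quarter knockouts and one quarter Cre-negative fl/fl controls within the same litters.

3. Before adding cages, stain duodenal, jejunal, ileal and colonic Swiss rolls from several knockouts for LSD1. Require positive stroma, so that failed staining cannot pass for deletion. PCR is insufficient because patchy guts also give a deletion band.

4. Record escape = LSD1-positive crypts / crypts scored, by segment and mouse. Continue only near zero, as no safe allowance is known. Switch drivers if patches recur.

5. Begin weighing no later than two weeks of age, because the gap opens as pups move to solid food. Follow stool consistency as well.

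6. Rescore escape at the endpoint to verify the animals you actually measured. Add a lysozyme stain. Full knockouts lack Paneth cells, so positive crypts suggest escape.

7. Cross-check in adults with Villin-CreERT2, gavaging 2 mg of tamoxifen daily for five days and dosing controls identically. Validate it separately, since inducible and constitutive lines can behave differently. Wait at least four weeks for existing Paneth cells to disappear. Expect slower weight gain but diarrhea in only a minority, so this cannot replace lifelong deletion.

8. Reserve mosaic strains for cell-autonomous questions, where normal crypts make useful internal controls.

This guidance rests on one gene, without a direct comparison of drivers, and outcomes elsewhere have been mixed. Repeat steps 3 and 4 for every new pairing of driver and allele.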